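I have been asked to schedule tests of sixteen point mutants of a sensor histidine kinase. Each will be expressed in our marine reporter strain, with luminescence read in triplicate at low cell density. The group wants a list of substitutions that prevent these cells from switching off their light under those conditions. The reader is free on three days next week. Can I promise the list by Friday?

I will be reading the far end of a pathway, where a response can be complete despite a large loss upstream. Mice can likewise behave normally when many neurons lack a receptor, possibly because the others suffice. Here, a kinase with little activity left could still shut off the light, so calling its altered residue catalytically unimportant would require an autophosphorylation assay.

But that error needs a claim about the enzyme, and my list concerns only whether the cells go dark. A weak kinase that darkens them is correctly left off it. Hidden losses may well occur, and none could change an entry.

So Friday is reasonable, with no purification to schedule. I will book all three days, include wild type and empty vector, check receptor abundance in the bright mutants, and report which substitutions prevent repression.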